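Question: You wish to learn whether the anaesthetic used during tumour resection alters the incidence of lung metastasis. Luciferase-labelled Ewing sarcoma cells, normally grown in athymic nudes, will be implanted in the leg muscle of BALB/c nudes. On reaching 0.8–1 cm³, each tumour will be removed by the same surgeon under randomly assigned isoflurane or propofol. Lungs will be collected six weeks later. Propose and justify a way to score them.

Model answer: Unequal tumour burden at surgery is the obvious confounder, but matched volumes and randomisation deal with it. Less obviously, the label invites us to detect an event through the growth that follows it, under conditions where that growth may differ. Such measurements confuse being present but quiet with being absent. For example, metal can keep chytrid spores alive in an inhibitor without letting them develop, so growth measured during exposure misses the protection.

Here the quiet survivors would be micrometastases. Luminescence would understate incidence in both groups, and the anaesthetics might wrongly be declared equivalent.

Which hosts keep lesions small has to be learned by observation. Ewing cells giving bright lungs in athymic nudes can give none in BALB/c nudes, even though 50–60% have metastases. Slower growth is the probable explanation. Because this isn't seen consistently across laboratories, I would first compare imaging with histology in about ten mice under our standard anaesthetic.

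I would specify histological incidence as the primary outcome from the outset. Every lung would be fixed and read blind on evenly spaced H&E sections, with extra levels from negatives to test the sampling. Power would rest on that incidence too: distinguishing 60% from 30% at 80% power takes about 42 evaluable mice per group.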